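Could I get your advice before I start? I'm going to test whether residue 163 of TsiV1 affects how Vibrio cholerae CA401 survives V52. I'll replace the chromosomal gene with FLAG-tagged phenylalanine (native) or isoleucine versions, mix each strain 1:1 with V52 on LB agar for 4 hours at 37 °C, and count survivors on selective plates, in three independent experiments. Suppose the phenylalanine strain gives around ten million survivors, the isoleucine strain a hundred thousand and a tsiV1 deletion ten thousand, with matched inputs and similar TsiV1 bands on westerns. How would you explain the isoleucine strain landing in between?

TsiV1 protects by binding and neutralising TseL, which V52 delivers through its type VI secretion system. Your isoleucine strain survives a hundredfold worse than the phenylalanine strain but tenfold better than the deletion, so it retains some protection. Matched inputs and similar bands argue against fewer starting cells or less protein.

Could FLAG be responsible? Both versions carry the same tag, so any general cost is shared, and the tagged native protein gives a thousandfold advantage over the deletion, so it clearly works. The tag would have to harm the isoleucine version selectively, and nothing here suggests that. The difference tracks residue 163.

Replacing an aromatic ring with a smaller, branched side chain could loosen a contact with TseL or subtly alter local folding without lowering abundance, although survival counts won't distinguish those mechanisms. Either would leave some incoming effector unblocked during the four hours.

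The isoleucine version is a partly functional immunity protein, neutralising enough TseL to outperform the deletion but too little to match phenylalanine.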